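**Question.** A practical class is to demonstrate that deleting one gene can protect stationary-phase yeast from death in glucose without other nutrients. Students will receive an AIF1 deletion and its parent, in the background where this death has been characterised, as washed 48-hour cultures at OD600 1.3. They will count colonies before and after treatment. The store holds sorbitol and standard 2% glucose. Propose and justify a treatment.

**Model answer.** Unequal starting viability might seem a problem, but the initial counts correct for it.

More relevant is that a single strong stimulus may produce its full effect even through damaged machinery, making the damage invisible. In a similar way, mice lacking a receptor in many neurons can behave normally, possibly because the task needs only those remaining. Since yeast killing levels off around 10 mM, 2% glucose (110 mM) is a large excess, and it conceals nearly three logs of protection from deleting YCA1, STE20 or NUC1.

Such concealment requires a deletion whose benefit fails at high glucose. In this background, deleting AIF1 protects at both doses, and the class is judging no other gene. The conventional dose therefore serves. Incubate both strains in 2% glucose with 2% sorbitol for 72 hours at 37°C, and compare their surviving fractions.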